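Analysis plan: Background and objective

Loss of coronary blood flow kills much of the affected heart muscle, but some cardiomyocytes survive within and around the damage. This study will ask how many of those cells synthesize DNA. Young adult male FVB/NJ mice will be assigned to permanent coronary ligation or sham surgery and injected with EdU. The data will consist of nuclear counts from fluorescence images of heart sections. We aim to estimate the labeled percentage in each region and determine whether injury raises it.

**Exposure period.** The primary endpoint will be labeling on day 17, after 200 µg intraperitoneal EdU daily on days 12–15. This choice has the greatest influence on the estimate. EdU marks only cells replicating soon after a dose, and cardiomyocyte synthesis peaks near the end of the second week. Dosing during first-week inflammation would be expected to understate that peak at least roughly tenfold and could suggest that nothing happens.

**Tissue and cell identity.** We will take five sections at 500 µm intervals from the ligature. A Tnnt2 intronic RNAscope probe with 20 pairs will be applied before EdU development. Sarcomeric staining will not define identity, because adjacent interstitial nuclei can appear to lie within muscle cells.

**Calculation.** Each zone's index will equal 100 × nuclei positive for both probe and EdU / all probe-positive nuclei. Surviving infarct cardiomyocytes will be scored separately from border cardiomyocytes. Comparisons will use the animal as the unit.

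**Precision.** We anticipate only about 0.5% labeling in the border and 2% in the infarct. Relative counting error is approximately 1/√k for k positives, so a 20% target requires 25 positives, or roughly 5,500 border and 1,300 infarct nuclei.

**Validity checks.** Sham and remote muscle should be nearly negative. Interstitial labeling will verify delivery. If delivery succeeds but cardiomyocytes are negative, we will reconsider the window before inferring no response.

**Interpretation.** Uptake will not be equated with division. Calling a nucleus mitotic will require phospho-histone H3 staining with condensed chromosomes.

**Limitations.** Support for the peak's exact position is thin. Any extension to another strain, sex, age, injury or treatment will begin with staggered four-day windows across three weeks, using a fixed dose and harvest delay.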